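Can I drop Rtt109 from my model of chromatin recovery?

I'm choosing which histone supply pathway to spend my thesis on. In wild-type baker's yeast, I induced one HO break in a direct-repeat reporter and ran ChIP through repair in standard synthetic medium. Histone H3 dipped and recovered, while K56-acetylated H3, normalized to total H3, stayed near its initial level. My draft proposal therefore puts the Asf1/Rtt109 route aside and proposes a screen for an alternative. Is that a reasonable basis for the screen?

Best answer: No, these data cannot rule that route out. Reassembly after repair depends on K56 acetylation, yet the normalized signal is expected to stay about constant in cells like yours. The likely reason is that sirtuins erase the mark shortly after the histones land, even with the checkpoint active. Your H3 recovery shows that assembly happened, and your acetylation curve leaves the supplier unknown.

Before committing to a screen, look again with erasure blocked.

1. Set up matched cultures with and without the sirtuin inhibitor nicotinamide at 25 mM. It must be present ahead of reassembly and stay there, including after any change of medium.
2. Establish when cutting and repair occur under each condition. Save cells before induction and at short intervals as the product emerges. A late sample can be negative even with the inhibitor, because the increase does not last.
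3. Use one batch of chromatin per sample for both antibodies, with primers around 0.6 kb from the break and at an undamaged site.
4. For each site, take (H3K56ac IP/input)/(H3 IP/input) and report its fold change from before induction. Show the sites individually, as the drug may alter acetylation everywhere.
5. Compare Rad53 phosphorylation between conditions, so that you would notice a change in damage signaling.

If a temporary increase appears only with nicotinamide, and the undamaged site shows nothing comparable, K56-acetylated histones are reaching the break. Rtt109 then belongs in your model, and the screen loses its stated rationale.

If nothing increases, troubleshoot before concluding anything. An immunoblot of overall H3K56ac tests the nicotinamide, and a strain lacking RTT109 tests the antibody. A transcribed reporter may also carry enough acetylation already to conceal a modest change.

The evidence for this pattern is limited to single-strand annealing at one site in one genetic background, so find the peak in your own reporter before building thesis aims around it.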